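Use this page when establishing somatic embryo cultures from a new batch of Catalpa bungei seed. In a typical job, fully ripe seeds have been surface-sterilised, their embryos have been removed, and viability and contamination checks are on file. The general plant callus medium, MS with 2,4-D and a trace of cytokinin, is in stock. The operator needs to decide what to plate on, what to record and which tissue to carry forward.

Ripe seed means mature embryos, and in this species they typically answer the stock medium with brown callus that turns necrotic.

1. Prepare MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA) instead. This favours green callus, while 2.0 mg/L BA mainly adds browning.
2. Incubate whole embryos in darkness at 25°C, separating cotyledons, hypocotyl and plumule as they emerge.
3. Record each callus colour at day 20, since a combined total credits doomed tissue.
4. Advance green, compact callus, the source of later embryogenic tissue, to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Cutting the NAA sharply reduces the yellow-green growth needed next.
5. Transfer yellow-green pieces to ordinary or 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, because development stalls on DKW salts.
6. Verify that embryos form, as this recipe is established for just one genotype. Plan on a few embryogenic calli per hundred starting explants.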